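In the developing fly eye-antennal disc, a tissue of mixed cell types, testing motif disruption within the accessible regions characteristic of each cell population returns dozens of motifs that a pooled test misses. The usual approach compares chromatin accessibility QTLs (caQTLs) from bulk ATAC-seq with control SNPs across all peaks together. That detects a strong signal such as Grainyhead, but stopping there loses candidates, including motifs of known eye regulators.

**How do I run the test?**

Keep the pooled test, and add tests within region sets from a separate single-cell ATAC atlas. Define the sets from topics, which are groups of co-accessible regions, using cisTopic with its binarization threshold set to 0.985. Within each set, use Fisher's exact test to compare how often caQTLs and control SNPs change a motif's Cluster-Buster score by more than 3 in either direction.

Restrict the controls to the same region set as the caQTLs, so that a cell type's ordinary motif content does not pass for enrichment. A workable control pool is 40,000 SNPs that show no accessibility association (FDR above 0.95), drawn at random from across the sets.

**What do the extra hits mean?**

Hits that fall in the expected cells likely reflect factors controlling accessibility there. Pooling might mask such signals, but that explanation is unproven. Part of the gain could instead come from giving thousands of redundant motifs many chances to pass, against different controls. As a first safeguard, correct across all motif and set combinations, and group similar motifs into families.

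**How can I check my own hits?**

Keep one caQTL per peak and rerun both tests with one cutoff and control pool, still restricting controls to each set. Count the motif families that only the within-set tests detect. Repeat on about 100 shuffles of peaks among sets, moving each peak's caQTL and controls with it and keeping set sizes and caQTL counts similar. If the real sets add clearly more families than the shuffles, keep the extra hits. Otherwise, report the pooled result and do not call the extras cell-type-specific.

**Where does this apply?**

The gain holds in at least one panel of inbred flies. Even there, about 40% of caQTLs fall outside every topic, and effects undetected in bulk stay invisible. The gain is unproven for other tissues, other species, outbred cohorts or sets from discrete clusters, so run the shuffles before relying on it there.

By default, run both tests and treat the extra motifs as candidates. Take those that survive the check to binding or perturbation experiments.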